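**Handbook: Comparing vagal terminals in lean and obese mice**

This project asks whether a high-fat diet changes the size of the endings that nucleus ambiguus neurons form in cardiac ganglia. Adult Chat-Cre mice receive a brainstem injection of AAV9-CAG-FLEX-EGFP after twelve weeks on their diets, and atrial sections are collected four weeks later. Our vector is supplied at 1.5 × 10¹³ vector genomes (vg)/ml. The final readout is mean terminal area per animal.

Dilute the vector tenfold for both diet groups. AAV in the ventrolateral medulla can cause abrupt toxicity two to three weeks after injection, and losing animals then could bias the comparison.

1. Combine 2 µl of vector with 18 µl of cold sterile PBS. The resulting 1.5 × 10¹² vg/ml is a starting point drawn from practical experience, with no proven safety threshold.
2. Pilot the lot for four weeks on each diet, because early recovery does not establish tolerance. Log weight, breathing and activity daily against preset humane endpoints. Late decline calls for less virus.
3. Make three right-sided 50 nl injections, about 300 µm apart rostrocaudally, to reach the scattered cardiac neurons. Wait five minutes each time to limit backflow. The total is about 2.3 × 10⁸ vg.
4. Immunostain for EGFP and PGP9.5 and apply 0.1% Sudan Black, so that faint endings stand out within ganglia.
5. Before measuring areas, verify expression in ChAT-positive ambiguus cells. Exclude mice with labeling in the dorsal motor vagal nucleus, since it also supplies the heart.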